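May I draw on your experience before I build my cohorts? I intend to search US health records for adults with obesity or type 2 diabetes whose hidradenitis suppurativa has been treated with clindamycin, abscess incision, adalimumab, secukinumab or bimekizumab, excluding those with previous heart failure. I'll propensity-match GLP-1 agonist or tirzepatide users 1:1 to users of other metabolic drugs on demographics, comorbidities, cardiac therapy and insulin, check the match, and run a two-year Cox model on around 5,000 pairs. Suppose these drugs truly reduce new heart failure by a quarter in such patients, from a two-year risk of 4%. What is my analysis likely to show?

You'll most likely see a hazard ratio near 0.75, with a 95% interval of roughly 0.61 to 0.93.

Let me count events. A 4% risk in 5,000 comparators gives about 200 cases, and 3% in the treated group gives about 150. The standard error of the log hazard ratio is then the square root of 1/200 + 1/150, or about 0.11. That gives roughly 75% power, somewhat less if many patients lack the full two years of follow-up.

I do wonder about adalimumab, since TNF blockade can affect heart failure and you aren't matching on it. It would need both a strong effect and a large imbalance to matter, and both arms qualify through the same treatment list. Even if it raised risk by half and was used by 25% of one arm and 15% of the other, it would shift the ratio by only about 5%, to roughly 0.72 or 0.79. That is well inside your sampling error.

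So go ahead and build the cohorts, expecting about 50 fewer cases in the treated arm and around three chances in four of statistical significance.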